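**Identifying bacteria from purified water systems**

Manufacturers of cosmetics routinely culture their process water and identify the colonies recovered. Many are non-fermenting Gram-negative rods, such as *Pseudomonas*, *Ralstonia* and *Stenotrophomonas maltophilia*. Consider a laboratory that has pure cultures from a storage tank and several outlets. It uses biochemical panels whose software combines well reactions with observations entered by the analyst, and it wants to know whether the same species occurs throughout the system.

Where the software requires an oxidase result, that observation becomes part of the code used to select a species. *S. maltophilia* can give different readings with different oxidase products. A positive entry may turn it into another non-fermenter on the report, so one organism could appear under separate names at the tank and the tap.

Conventional control testing offers little protection. *Pseudomonas aeruginosa* is strongly positive and *Escherichia coli* plainly negative, and products that agree on them may still differ on a borderline organism.

The main safeguard is therefore to include the borderline organism in verification. Obtain two manufacturers' products and assemble several independently confirmed *S. maltophilia*, ideally at least ten, separate from the cultures under investigation. Test these and both controls from overnight blood agar, using the same culture for each product and following its specified reading time. Prefer the product that is negative with *S. maltophilia* but detects the positive control. Establish beforehand that its reading takes precedence, and preserve a discordant isolate for testing later lots.

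When a product that gives unexpected positives has to remain in use, confirm all its positives with the alternative. Simply repeating the test leaves its bias in place. Record both observations, and never adjust an entry to suit an expected name. Positives found by both products are retained, because oxidase-positive strains do occur.

If a non-fermenter's name conflicts with a reference identification, apply the second product before setting up another panel. Recompute the code with that reading and the original wells. Recovery of the reference species at high probability, at least 85% on MicroScan, implicates oxidase. Reports should state products, lots and agreement before and after retesting, distinguishing these errors from those of the panel.

Support for this unvalidated procedure is slight and concerns only *S. maltophilia*. The cause remains unsettled, and each laboratory should measure disagreement among its own isolates.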